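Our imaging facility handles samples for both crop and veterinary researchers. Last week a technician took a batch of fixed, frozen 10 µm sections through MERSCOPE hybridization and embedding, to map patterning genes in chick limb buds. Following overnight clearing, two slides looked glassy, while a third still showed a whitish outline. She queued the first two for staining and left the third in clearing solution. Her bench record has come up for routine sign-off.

A lingering outline can mislead when the specimen has cell walls. Developing wheat spikes, for example, may never turn transparent, and the walls are the probable reason. Those samples are therefore digested for a fixed period and assessed by their background fluorescence and nuclear staining.

This batch came from chick embryos. With no walls to leave a lasting outline, the tissue is expected to become transparent, and the standard visual check applies. The whitish section most likely needs more time, and loading it now would risk extra background in an expensive run.

The record can be signed off as written. The two glassy slides should proceed to DAPI and PolyT staining and the normal checks before imaging. The third should stay under the supplier's recommended clearing conditions and be inspected again the next day. It can join the queue when it matches the others. Should it fail to clear within the recommended period, the supplier's troubleshooting steps for animal tissue are the appropriate next move.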